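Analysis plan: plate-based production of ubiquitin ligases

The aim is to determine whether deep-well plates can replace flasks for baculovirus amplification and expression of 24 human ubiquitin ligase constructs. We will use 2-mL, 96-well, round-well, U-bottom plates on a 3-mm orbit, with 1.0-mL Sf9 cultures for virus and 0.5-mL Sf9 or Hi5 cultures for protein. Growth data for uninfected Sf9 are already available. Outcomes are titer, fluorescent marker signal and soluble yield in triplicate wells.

The customary approach is to adopt whichever speed grows healthy Sf9, often 800-1,000 rpm to limit shear. This validates the cells that are easiest to suspend. Hi5 and infection-swollen Sf9 can settle in that range, so both titers and yields could misrepresent the plate format.

We will instead specify 1,200 rpm at all stages, amplification included. Incubations will last no more than four days, under breathable seals at 27 °C and approximately 70% humidity.

Because evidence for this speed comes from only one laboratory, suspension will be assessed before any outcome is analyzed. Hi5 and visibly enlarged, infected Sf9 will be shaken at working volume at 1,000, 1,200 and 1,400 rpm. A speed passes if no sediment is visible immediately after stopping, upper-liquid counts do not rise on resuspension, viability is maintained and seals remain dry. We will depart from 1,200 rpm only if it fails.

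Titer and yield will then be reported relative to matched flasks, with replicate variation. Discordant wells will be investigated for settling before being attributed to virus or construct. Stocks giving weak fluorescence will receive a second amplification.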